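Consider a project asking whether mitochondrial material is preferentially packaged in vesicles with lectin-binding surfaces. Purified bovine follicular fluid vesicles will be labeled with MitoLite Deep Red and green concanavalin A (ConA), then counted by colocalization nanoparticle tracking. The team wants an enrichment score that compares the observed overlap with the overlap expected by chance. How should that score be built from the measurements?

Let S be the scatter concentration, M and C the two fluorescent concentrations, and D the double-positive concentration. Independent labels would give an overlap of M × C/S, so the enrichment is E = D × S/(M × C).

A particle enters M or D only if its MitoLite is detected. When these vesicles receive both dyes at once, that signal mostly or wholly disappears. M and D then approach background, and E becomes a ratio of noise. Borrowing M from a separate single stain would instead suggest, falsely, that the labels avoid each other.

The score therefore requires staining that preserves M, which means MitoLite first. Incubate 10 µL of vesicles (about 1 × 10¹⁰/mL) with 1 µL of 1:40 MitoLite, shielded from light at room temperature. An hour is a reasonable opening choice. Add 1 µL of 480 nM ConA directly, finish the two-hour total, and dilute to 1 mL with PBS.

Compare M/S and C/S with matched single stains, expecting roughly two thirds to full retention, and flag D as low if losses exceed replicate variation. Calculate E from the sequentially stained tubes.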